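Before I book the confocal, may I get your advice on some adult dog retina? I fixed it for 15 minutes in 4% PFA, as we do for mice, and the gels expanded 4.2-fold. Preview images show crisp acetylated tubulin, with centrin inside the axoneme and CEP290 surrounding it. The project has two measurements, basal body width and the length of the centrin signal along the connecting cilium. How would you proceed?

Both of your measurements lie within the basal body and connecting cilium, which brief fixation preserves adequately. Dog retina needs longer treatment, 3 hours in 4% PFA plus 24 hours in 2%, when outer segments must also be imaged, since those swell and break after a 15-minute fix. Your question does not depend on their shape, and your expansion and marker positions are as expected. Keep your protocol and use the gels you have. Collect the stacks, measure both features, and divide by the expansion factor as usual.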